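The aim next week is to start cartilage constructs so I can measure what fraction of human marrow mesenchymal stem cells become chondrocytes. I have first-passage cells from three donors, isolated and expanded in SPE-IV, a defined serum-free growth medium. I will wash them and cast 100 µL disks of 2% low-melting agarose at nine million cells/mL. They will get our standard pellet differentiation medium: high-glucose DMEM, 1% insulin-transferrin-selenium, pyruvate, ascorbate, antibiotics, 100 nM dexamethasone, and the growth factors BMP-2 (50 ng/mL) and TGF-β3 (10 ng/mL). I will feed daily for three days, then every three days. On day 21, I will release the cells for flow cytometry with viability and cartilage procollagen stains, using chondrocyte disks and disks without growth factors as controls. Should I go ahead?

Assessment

This medium is meant for pellets, where cells are pressed together from the first day. What will they have around them in agarose? At nine million per millilitre, each cell occupies about 110,000 cubic micrometres, putting neighbours roughly 50 µm apart. Most will touch no other cell, and agarose offers no integrin attachment. Chondrocytes tolerate that, but marrow stem cells depend more on adhesion for survival.

Can the medium make up for it? These cells have known only a rich growth formulation, and they will be washed into DMEM with no listed albumin or lipids just as they lose their anchorage. Insulin and the two growth factors give some support, but I see a real risk of extensive death before a protective matrix forms. The viability stain on day 21 would reveal that too late, and the positive fraction would describe only the survivors. Healthy chondrocyte controls would not exclude it.

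Would the disks also starve? Each holds 900,000 cells, but with a thickness of a few millimetres, glucose diffuses to the centre within an hour or two. High glucose and early daily feeding make that a lesser concern. Proline is absent from DMEM and the listed supplements, yet cells can make it from glutamine, so its omission is more likely to limit collagen output than to ruin the experiment. Casting heat should be harmless too, since low-melting agarose stays liquid at 37 °C.

I would hold off on the full run, because early cell loss is plausible enough to threaten the measurement, although I am far from certain it will happen. Use next week to cast a few disks from each donor, comparing the pellet medium with SPE-IV carrying the same chondrogenic supplements, and count live and dead cells in intact gels on days one, three and seven. Then start the 21-day experiment in a medium that keeps them alive, retaining the standard one if both do.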